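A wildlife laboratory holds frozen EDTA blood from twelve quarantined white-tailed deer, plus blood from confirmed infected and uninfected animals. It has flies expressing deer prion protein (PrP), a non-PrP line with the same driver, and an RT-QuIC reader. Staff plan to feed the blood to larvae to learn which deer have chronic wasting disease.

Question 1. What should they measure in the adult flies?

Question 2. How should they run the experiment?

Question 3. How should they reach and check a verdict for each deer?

Answer 1. Most people would try RT-QuIC on fly heads, since it works after feeding infected brain. With blood, it gives false negatives. Infected blood makes PrP flies lose climbing ability faster and die sooner without detectable seeding, perhaps because its prions are scarce or propagate differently. Staff should measure climbing and survival and never let negative heads override them.

Answer 2. Give both fly lines every sample, plus buffer, uninfected blood and infected blood. Match the anticoagulant, fraction and storage, and do not substitute brain-spiked blood for the positive control.

Dilute blood 1:100 in buffered saline and add 250 microlitres to food holding third-instar larvae. Transfer emerging adults to clean food at 25 °C.

Test three groups of 15 age-matched, mated females per condition repeatedly as they age. Tap them down, wait a fixed time and count those in fixed top and bottom zones. Calculate (N + top − bottom)/(2N), with N counting all flies, and regress this on age for each vial. Record deaths three times weekly and compare survival with uninfected-blood controls by log-rank test.

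Answer 3. A deer is presumptively positive when its blood produces significantly steeper decline than uninfected blood in PrP flies, with no such difference in non-PrP flies. Reduced survival strengthens the verdict. If neither line is affected, report "not detected", remembering that early infections give weaker effects. Repeat when controls fail, climbing and survival conflict, or both lines suffer.

No cutoff is validated, so fix the minimum slope difference and follow-up period using several known donors of each status, then test that rule on a separate blinded panel.

For corroboration, feed head homogenate from 40-day-old exposed flies to fresh PrP larvae. The defect should transfer only from PrP flies, which argues against leftover inoculum. Finally, confirm positives independently in donor material, because evidence is thin, field accuracy is unknown and the toxic agent is not formally proved to be a prion.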